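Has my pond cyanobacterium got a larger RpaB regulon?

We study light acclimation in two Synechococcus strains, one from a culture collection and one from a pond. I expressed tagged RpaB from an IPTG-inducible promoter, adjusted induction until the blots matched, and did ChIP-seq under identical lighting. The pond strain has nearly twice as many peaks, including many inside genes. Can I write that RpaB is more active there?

Repeat the ChIP-seq with both strains at low and roughly fourfold higher IPTG, measuring RpaB phosphorylation in every condition. Include replicates and untagged and uninduced controls, and verify that protein increases. For phosphorylation, use Phos-tag gels with chilled, unboiled lysates and a heated control, then divide the shifted band by the sum of both bands.

Identically grown strains can differ about fivefold in that fraction, which ordinary blots miss. Some regulators bind more places when less phosphorylated, especially outside promoters, so your pond strain could even have less active RpaB. Either list could be missing shared sites.

Keep thresholds constant, report each dose, and accept a site as shared when both strains show it at one dose or the other. Then compare individual enrichments against the gel results, treating promoter and non-promoter peaks separately. Weaker promoters alongside stronger internal peaks could reflect phosphorylation.

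Findings differ among labs, and whether induction recovers sites favored by low phosphorylation is untested. Check by mapping RpaB in a kinase-deficient derivative of the more phosphorylated strain, if one is viable.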